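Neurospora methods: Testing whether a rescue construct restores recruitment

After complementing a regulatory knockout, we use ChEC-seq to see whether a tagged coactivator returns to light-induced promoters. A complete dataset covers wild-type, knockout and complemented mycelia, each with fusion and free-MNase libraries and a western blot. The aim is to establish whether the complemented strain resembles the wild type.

Reference promoters to their own transcription end sites whenever enzyme levels or scaled control tracks differ among strains. Genotype can alter free MNase itself, so dividing by it could fake both the defect and the rescue.

1. Confirm that gene ends are accessible, unbound and not selectively changed, because they must represent background.
2. Count signal over 500 bp upstream of each start (U, by strand) and 500 bp centered on each end (T). Coming from one library, these share an enzyme dose.
3. Use counts per million, average consistent replicates, and discard sparse end windows to limit noise.
4. Calculate log2(U/T) and subtract the wild-type score. Rescue should bring this difference toward zero across light-induced genes.
5. Plot free MNase's own log2(U/T) alongside, without subtracting it, to expose background changes. It should stay low and steady. If it shifts as far as the fusion, make no binding claim.
6. Verify by ChIP, because this ratio has had little testing and cannot distinguish less fusion protein from less recruitment.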